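**Study guide: when ratios fail to cancel**

Fura-2 imaging is meant to report calcium regardless of how much dye a cell holds, by dividing signals excited at two wavelengths. However, the signals can fade unequally, so the ratio slides even when calcium is steady. Microscopists fit that slide before stimulation and correct the recording accordingly.

In general, an unwanted influence cancels only if it changes both halves of a fraction by the same factor.

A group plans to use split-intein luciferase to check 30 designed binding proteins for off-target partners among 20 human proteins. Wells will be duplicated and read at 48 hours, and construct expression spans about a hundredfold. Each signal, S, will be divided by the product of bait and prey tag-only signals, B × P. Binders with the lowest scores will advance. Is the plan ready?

This plan also trusts a fraction to cancel something.

| Role | Imaging | Binder screen |
|---|---|---|
| Unwanted influence | Fading | Expression |
| Assumed to change together | Both wavelengths' signals | Background and B × P |
| Data free of real responses | Pre-stimulus frames | Non-interacting pairs |

The comparison cannot supply the direction of error. It is a particular fact about this assay that background can rise considerably more slowly than B × P. Division then overcorrects, so an abundant, promiscuous binder could advance while a scarce, selective one is rejected.

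The plan needs dozens of presumed non-interacting pairs, measured in the same experiment across the same range of B × P. Fit log S = α + β·log(B × P) to them, and check for curvature. Score every test pair as log S − α − β·log(B × P). With base-ten logarithms, one means tenfold above background. Follow up scores beyond the negatives' 95th percentile as possible off-target interactions.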